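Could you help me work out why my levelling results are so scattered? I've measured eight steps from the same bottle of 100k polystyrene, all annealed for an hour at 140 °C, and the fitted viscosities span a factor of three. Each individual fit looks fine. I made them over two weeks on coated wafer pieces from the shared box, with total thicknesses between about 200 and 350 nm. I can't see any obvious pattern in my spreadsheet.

My first suspect is the wafer pieces. A shared box can hold different coatings, or one coating of varying age and quality, and polystyrene slips on some hydrophobic surfaces. Slip speeds up levelling, and a no-slip fit can still look fine while returning too low a viscosity, by a factor of about 1 + 3b/h for slip length b and mean thickness h. On smooth amorphous fluoropolymer, b is roughly 300 nm for your polymer, so a mix of such pieces and non-slipping ones could explain your whole spread.

Next comes temperature, since about 6 or 7 °C also gives a factor of three. Position on the stage, poor contact or a missing lid could contribute. Third is thickness, which enters cubed, so a 10% error shifts viscosity by about 30%. Measure both layers beside each step with an AFM scratch rather than relying on spin speed.

The quickest test is to reanneal your fastest and slowest samples side by side for another hour, then fit the additional broadening. If they now agree, the original anneals differed. If the gap persists and the thicknesses check out, suspect the surface. Compare water contact angles on uncovered areas, and plot viscosity against both thickness and date. Slip on one uniform coating makes thinner films look less viscous, though only by about 1.5 times over your range, whereas mixed coatings may show no trend.

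For the next batch, cut every piece from one fresh, bare silicon wafer, clean them identically and pre-anneal the films alike to remove solvent. Run three together to establish your real repeatability, and include a bare silicon control whenever you need a coating.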